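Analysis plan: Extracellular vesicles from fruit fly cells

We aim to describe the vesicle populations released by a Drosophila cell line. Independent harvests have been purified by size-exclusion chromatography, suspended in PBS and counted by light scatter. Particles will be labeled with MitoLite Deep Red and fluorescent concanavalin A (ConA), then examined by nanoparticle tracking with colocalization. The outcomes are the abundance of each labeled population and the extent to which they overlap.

Labeling will be sequential, with MitoLite first. Although the probes have distinct targets, introducing them together can remove nearly all MitoLite counts, and therefore the overlap. The mechanism is unproven and the supporting evidence is narrow, so we will verify performance in fly vesicles.

1. Each dye will be titrated alone to a nonsaturating concentration that yields no particles in a dye-only blank.

2. We will combine 1 µL of MitoLite working solution with 10 µL of vesicles at about 1 × 10¹⁰ particles/mL. Incubation will be in darkness at room temperature for one hour, a provisional interval.

3. Without washing, we will add 1 µL of ConA working solution. At about two hours in total, samples will be brought to 1 mL with PBS and read in scatter and both fluorescence channels.

4. Before the main series, one harvest will supply replicate unstained, MitoLite-only, ConA-only, simultaneous and sequential aliquots. Volumes, dye concentrations and each dye's exposure will be matched as closely as possible.

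5. For each channel, positive fraction is fluorescent concentration divided by scatter concentration. Retention is the dual-stain fraction divided by the single-stain fraction. Even sequential labeling may lose up to about a third of MitoLite positives. If either channel's loss exceeds replicate variation, we will try a longer first incubation or less ConA.

6. Scatter sizes and counts will be compared with the unstained aliquot, since larger, fewer particles suggest aggregation.

7. An additional stained aliquot will receive 0.5% NP-40 for 30 minutes before dilution. Colocalization should vanish if it depends on membranes.

8. Double positives will be reported separately as fractions of MitoLite positives and of ConA positives, because these totals can differ severalfold. ConA labeling alone will not be taken to identify a vesicle, as much of it can survive detergent, or to prove endoplasmic reticulum origin.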